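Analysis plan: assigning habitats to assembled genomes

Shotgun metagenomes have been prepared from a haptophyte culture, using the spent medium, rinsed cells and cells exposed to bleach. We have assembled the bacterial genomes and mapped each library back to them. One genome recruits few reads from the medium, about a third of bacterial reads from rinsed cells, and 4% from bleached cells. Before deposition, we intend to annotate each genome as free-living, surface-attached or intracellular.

We will add a fourth annotation, "closely associated, location unresolved," and apply it to this genome with both percentages. Enrichment in rinsed cells over medium establishes the association.

Reduced coverage after bleaching will not trigger a surface label. Shotgun sequencing avoids 16S primer bias, but it still reads only the DNA that the wash leaves behind. An intracellular organism could lose most of its share if bleach damages its DNA inside the host or destroys a large extracellular population. An attached organism would also lose coverage, so the decline establishes neither location. Support for these explanations is limited, and coverage will not be adjusted for them.

We will build a marker-gene tree to test for membership of an obligately intracellular clade, and examine 18S sequences for other possible hosts. The annotation will change only after imaging. For that, we will design a fluorescent probe against the organism's 16S rRNA, hybridize it to rinsed cells in parallel with an antisense control, and locate the signal in orthogonal confocal views of many cells.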